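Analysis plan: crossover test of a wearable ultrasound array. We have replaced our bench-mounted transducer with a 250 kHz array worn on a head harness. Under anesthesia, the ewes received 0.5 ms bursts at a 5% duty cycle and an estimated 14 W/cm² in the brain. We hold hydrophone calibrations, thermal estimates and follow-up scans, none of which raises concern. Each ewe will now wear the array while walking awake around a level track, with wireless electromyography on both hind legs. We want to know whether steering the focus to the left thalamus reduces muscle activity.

The proposed intensity has only been used on animals that could not react to it. Most awake sheep may shake their heads or move suddenly at this setting, despite negligible heating and undamaged tissue. Such movement would swamp an effect of a few percent, and harness training cannot be relied on to prevent it. The cause is unknown, although the scalp meets the beam before the skull weakens it. We will therefore set each ewe's intensity individually.

1. We will estimate in situ spatial-peak pulse-average intensity (Isppa) as free-water Isppa times skull intensity transmission, about 0.26 for sheep at 250 kHz. Multiplying by duty cycle gives the temporal average, but a low average does not ensure tolerance.
2. Before collecting data, we will sonicate each awake ewe for about ten seconds. Any excitatory scheme added later will get its own test of five bursts.
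3. After any reaction, we will lower the intensity and retest until she stays undisturbed. **We expect to finish near 5 W/cm², about a third of the original setting**, and occasionally near a tenth.
4. We will record her final intensity and use it for her off-target control. On-target, off-target and no-ultrasound sessions will be randomized, and unrelated movement will be excluded using video.
5. We will average rectified amplitude for each leg in 30-second segments of steady walking and calculate 100 × (segment − baseline) / baseline. Suppression will mean a reversible right-leg decrease that is absent in controls.

Suppression should remain detectable at the reduced dose. We will plan for a fall of a few percent from one minute of sonication, with recovery within about two minutes.

These expectations rest on limited evidence, and the array changes the beam path, so our own test exposures will decide the doses. We will not treat a nonsignificant correlation between intensity and response as proof that doses are equivalent.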